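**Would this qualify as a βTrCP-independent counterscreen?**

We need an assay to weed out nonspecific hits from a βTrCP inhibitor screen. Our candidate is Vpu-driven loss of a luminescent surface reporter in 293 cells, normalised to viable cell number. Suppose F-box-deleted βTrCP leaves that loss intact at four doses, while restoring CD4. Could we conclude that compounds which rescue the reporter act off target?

**Top answer:** Differences in cell survival are handled by your normalisation. The weak link is certifying independence from a blocker's lack of effect. A blocker may cover only some of an enzyme's work, and a positive control confirms only the part that it samples.

CD4 samples one part, and your reporter may represent another. If so, genuine inhibitors could rescue it and you would discard your best hits. The F-box deletion can fail on a βTrCP-dependent target over an entire dose series while working on a control. This is unexplained and rests on limited evidence, but it makes your result inconclusive.

Before adopting the assay, test it in sequenced cells lacking both paralogs, and in separate βTrCP1 and βTrCP2 add-backs, as Vpu mainly uses the latter. Compare wild-type Vpu with its ligase-binding mutant in those lines, allowing that the mutation may disturb other interactions too. Accept the counterscreen only if reporter loss is undiminished in the double knockout while CD4 is rescued.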